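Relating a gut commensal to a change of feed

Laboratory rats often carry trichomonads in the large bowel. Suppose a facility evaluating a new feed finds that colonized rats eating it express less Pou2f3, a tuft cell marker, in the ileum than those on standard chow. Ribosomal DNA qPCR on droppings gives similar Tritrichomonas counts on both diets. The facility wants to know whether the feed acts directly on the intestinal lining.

First establish whether the animals carry equal numbers of protists. Droppings may mainly reflect shedding and miss organisms held in mucus. In mice, fecal copies can hold steady while the cecal population shrinks, and it is the cecal population that tracks ileal tuft transcripts.

Collect cecal contents, feces and distal ileum from each animal. Extract DNA from about 150 mg of contents or feces, bead-beating before and after five minutes at 95°C. Run qPCR against diluted, purified amplicon and report copies. Plot Pou2f3 against each of the two measurements, then fit it against cecal burden, diet and sex. If both diets share one line, lower burden could account for the effect. A gap at comparable burdens justifies looking for another mechanism.

Ileal contents are a poor substitute because their qPCR is erratic and often fails. Cecal succinate also misleads, since it can remain high as the response weakens.

The supporting evidence is correlational and limited to one mouse strain, so use the paired plots to check that it holds in rats.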